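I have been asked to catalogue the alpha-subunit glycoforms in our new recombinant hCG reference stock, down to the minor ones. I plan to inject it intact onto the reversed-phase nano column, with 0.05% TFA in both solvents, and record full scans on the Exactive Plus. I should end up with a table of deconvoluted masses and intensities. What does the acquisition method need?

A quick table would list TFA adducts as extra species and miss weak glycoforms whose signal has been split. Halving the acid would give me more signal but leave the adducts. In-source CID is tempting, yet it can do nothing even at 100 V. That failure is known from only one setup, so I will still test it.

My first choice is All Ion Fragmentation (AIF) at its 10 eV minimum. For abundant alpha glycoforms I expect about a tenfold lower adduct-to-parent ratio and six times the parent signal.

I need three injections with the column and source fixed: no dissociation, in-source CID and AIF. For strong, medium and weak glycoforms, I will compare parent intensities and adduct ratios, finding the adducts n × 113.993/z above each parent (n is one to three, z is charge). It isn't established that AIF preserves proportions, so I will look for a shift towards fewer sialic acids against the first injection.

I will keep whichever mode helps most without that shift. If adducts still interfere, I will use AIF with 0.05% difluoroacetic acid replacing TFA, since this catalogue can tolerate some subunit overlap.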